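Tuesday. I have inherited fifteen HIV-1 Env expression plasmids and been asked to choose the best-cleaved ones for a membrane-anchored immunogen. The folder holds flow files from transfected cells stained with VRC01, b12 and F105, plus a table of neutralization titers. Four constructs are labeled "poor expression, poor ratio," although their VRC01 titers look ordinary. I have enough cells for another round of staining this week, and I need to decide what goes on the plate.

An antibody can neutralize an Env yet hardly stain cells that carry plenty of it in cleaved form. Everything in this folder probes the CD4 binding site, which the 197 glycan can shield. Both labels on those four constructs could therefore reflect access alone, so I'll rerun all fifteen.

My first need is an independent measure of expression. I'll include both 2G12 and PGT121, since an isolate may lack either epitope. Then I'll titrate PGT151 for cleaved trimers, and F105, b6 and 39F for uncleaved or open forms.

Each antibody gets its own score: (antibody − mock)/(expression marker − mock). I have no universal threshold, so known cleaved and uncleaved Envs need wells too, scored with the same marker.

High PGT151 with low non-neutralizing scores earns a place, however faint VRC01 is. High non-neutralizing scores rule a construct out. Anything expressed but negative for both stays undecided.

For the survivors and undecided constructs, I'll compare cleavage-defective counterparts, expecting non-neutralizing binding to rise at unchanged expression. Finally, I'll immunoprecipitate plasma membrane Env and look for gp120 with little gp160.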